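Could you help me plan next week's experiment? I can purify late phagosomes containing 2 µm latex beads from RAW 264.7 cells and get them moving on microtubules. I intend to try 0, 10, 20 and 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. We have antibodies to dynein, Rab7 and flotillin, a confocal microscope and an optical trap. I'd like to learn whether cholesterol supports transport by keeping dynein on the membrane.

Allow for transport failing while dynein stays put. Expect roughly half the Rab7 and flotillin to leave, so dividing by either would falsely double your motor signal. Not every laboratory finds this pattern, so let your dose series test it.

1. Give priority to dynein per phagosome. After washing, equalize samples by optical density at 600 nm against known bead concentrations. Quantify each protein independently on blots in the linear range, and verify cholesterol depletion with filipin.

2. Trace dynein staining around 20 or more coded phagosomes per dose. Mean intensity should track the blot. If it holds while variation around the rim drops, the motors have probably spread out.

3. Record motile fraction, speed and time above half-maximal load at matched stall forces. Poor teamwork predicts fewer movers and shorter stalls, with speed preserved. Treat dynein-coated beads too, to rule out direct inhibition.

4. Before blaming dispersal, separate it from Rab7 loss. Break up clusters with purified lipophosphoglycan, confirm that cholesterol, Rab7 and dynein all remain, and repeat the transport measurements.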